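Anyone purifying proteins would assume that the cleanest fraction in the plainest buffer gives the fairest binding test. My reading on gephyrin, a synaptic scaffold, says otherwise. Its trimers form no stable complex with shortened collybistin unless brain lipids are supplied, probably because assembly needs a gephyrin self-contact that trimers suppress.

I also read that a truncated enzyme can stay inactive when its partner is added afterwards, though it works if they're expressed together, probably through protection from aggregation. The intact enzyme tolerates both routes. In each case, a failure of the preparation gets blamed on the protein.

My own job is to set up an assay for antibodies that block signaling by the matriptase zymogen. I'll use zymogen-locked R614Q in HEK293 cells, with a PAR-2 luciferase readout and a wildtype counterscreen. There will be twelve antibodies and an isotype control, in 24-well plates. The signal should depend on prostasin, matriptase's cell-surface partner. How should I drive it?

I'm choosing how much of a natural assembly to rebuild, and the less I include, the less support a fragile interaction gets. Pipetting in soluble prostasin would omit the membrane, as with gephyrin, and introduce the partner late, as with the truncation. Wildtype could pass my pilot just as the intact enzyme does, leaving me with no zymogen signal to block and a mistaken belief that none exists.

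That is how these proteins behave. Soluble prostasin works for wildtype only, whereas coexpressed active, anchored prostasin brings R614Q to about the wildtype level. Sharing a membrane is the likely reason, and I have no grounds to invoke aggregation.

I'll therefore cotransfect 100 ng each of full-length prostasin, matriptase, HAI-1 and PAR-2, plus 50 ng of firefly reporter and 20 ng of Renilla. Before spending any antibody, I'll require R614Q to signal while wells with S238A prostasin or S805A matriptase, both inactive, stay near background.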